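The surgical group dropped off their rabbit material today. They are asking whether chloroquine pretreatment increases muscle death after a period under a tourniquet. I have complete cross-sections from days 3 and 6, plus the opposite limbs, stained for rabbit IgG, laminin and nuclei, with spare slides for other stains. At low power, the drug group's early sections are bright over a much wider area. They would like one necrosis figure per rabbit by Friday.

Ordinarily I would divide bright fibres by total fibres, but that assumes every permeable fibre died. Chloroquine interferes with autophagy, and if it leaves membranes temporarily porous, I could blame it for killing fibres that recovered.

I need to see what fills that wider area. After taking thresholds and normal sizes from each group's opposite limbs, I will have the slides coded. Bright fibres that keep their size, shape and peripheral nuclei, with no infiltrate around them, go down as leaky. Bright fibres beset by infiltrating cells, generally small or misshapen, go down as necrotic. Doubtful and regenerating fibres get separate columns. The surgeons will receive both leaky and necrotic percentages, each out of all fibres in the section.

I only know of this behaviour from sparse mouse work, so I must test it here. If the same territory on day 6 holds full-sized, unstained fibres with nuclei at their edges, survival is likely. If it holds small fibres with central nuclei and embryonic myosin, the originals died and I must revise my reading.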